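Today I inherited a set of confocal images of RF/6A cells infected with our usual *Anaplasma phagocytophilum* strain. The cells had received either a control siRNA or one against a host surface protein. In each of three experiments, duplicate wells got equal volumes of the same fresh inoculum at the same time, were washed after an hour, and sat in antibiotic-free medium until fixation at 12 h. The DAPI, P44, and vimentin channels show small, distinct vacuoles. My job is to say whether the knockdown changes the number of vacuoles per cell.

Before counting, I need to know whether the vacuoles on these coverslips are still the ones the inoculum founded. That stops being true in RF/6A cells at about 18 h, when vacuoles begin to empty and their progeny start new ones nearby. It is why a plate destined for fixation at 24 to 26 h needs chloramphenicol from 16 h.

These cells were fixed at 12 h, some six hours before release is expected. There has been no second round of infection, and the vacuoles are already distinct enough to score. An ordinary count will answer the question.

1. I will have the filenames coded so that I cannot tell which wells received which siRNA.
2. I will take four fields per well by a fixed positional rule and apply the same thresholds throughout each experiment.
3. I will score a vacuole when it is positive for both DAPI and P44, using the vimentin channel and the optical sections to judge that it lies inside a cell. Each vacuole counts once, however many bacteria it holds.
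4. I will count host nuclei in the same fields, including those of uninfected cells, and treat cells at the image edges consistently. I will also check that the knockdown has not thinned the monolayer.
5. For each well, I will divide total vacuoles by total host nuclei, and then average the duplicates.
6. After decoding, I will divide the knockdown value by the control value within each experiment. This pairing allows for differences in inoculum strength between days.
7. I will report the three ratios and their geometric mean, with a confidence interval calculated on the log scale, treating experiments as the independent replicates.

The counts need no adjustment, and I have no reason to request new plates. I will describe the result as vacuoles established per cell at 12 h and begin scoring this afternoon.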